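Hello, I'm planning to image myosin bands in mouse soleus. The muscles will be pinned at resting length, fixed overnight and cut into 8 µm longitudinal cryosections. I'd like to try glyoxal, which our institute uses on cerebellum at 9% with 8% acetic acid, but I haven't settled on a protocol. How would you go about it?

Pinning takes care of the obvious hazard, which is the muscle shortening in fixative.

What needs attention is that your local experience comes from quite another tissue. Additives tend to be copied as though they were essential, yet their effects can change from harmless to destructive when the specimen changes.

For you, the doubtful additive is acetic acid. In mouse heart, that cerebellum mixture shrinks fibres and wipes out sarcomere staining. With the cause unknown, I can only suspect that soleus will follow, but you could end up discarding a good myosin antibody.

Start where heart work starts, with plain 3% glyoxal: 3.75 mL of 40% stock plus 46.25 mL PBS, overnight at 4°C. Treat the extras as variables, giving other muscles either 0.8% acetic acid or 20% ethanol in that fixative. Add 15-minute and overnight paraformaldehyde controls. Compare peak-to-valley intensity across the bands, inspect eosin sections for widened gaps, and keep an additive only if it improves on the plain solution.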